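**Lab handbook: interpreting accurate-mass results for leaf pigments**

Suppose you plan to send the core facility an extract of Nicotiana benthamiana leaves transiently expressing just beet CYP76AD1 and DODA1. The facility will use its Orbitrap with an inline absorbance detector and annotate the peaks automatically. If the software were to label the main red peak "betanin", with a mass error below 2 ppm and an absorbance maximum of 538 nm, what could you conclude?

You could conclude that a betacyanin formed, but expect the label to be wrong. The main betacyanin in such leaves is gomphrenin I.

1. **Set the automatic name aside.** Betanin and gomphrenin I are isomers, so their ions near m/z 551.1 have identical exact masses. Higher mass resolution cannot separate them, and both absorb maximally at 538 nm.
2. **Submit standards of both compounds.** Retention time in the same batch provides the evidence that the software lacks.
3. **Request a suitable separation.** An RP18 column resolves the pair at 0.6 ml/min using 2–22% acetonitrile in 0.1% formic acid over 20 minutes.
4. **Include leaves that also express Db5GT.** This 5-O-glucosyltransferase makes betanin the main betacyanin, giving you a control peak that should elute apart from your smaller two-gene peak.
5. **Inspect the standards first.** If they overlap, an apparent match to betanin proves nothing, and the separation must be fixed.
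6. **Correct the record.** Others will reuse the annotation, so when your peak aligns with the resolved gomphrenin I standard, enter it under that name.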